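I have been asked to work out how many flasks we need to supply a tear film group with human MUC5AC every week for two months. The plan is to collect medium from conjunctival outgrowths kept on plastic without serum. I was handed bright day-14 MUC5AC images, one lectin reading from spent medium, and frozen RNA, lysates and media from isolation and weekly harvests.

I could divide their order by that one reading, but this assumes the cells replace what they release. Outgrowths can keep staining and shedding mucin with no detectable MUC5AC message and hardly any full-size protein. I might be budgeting around a store that is running out, and the lectin signal need not all be MUC5AC.

So I will open the freezer first. I need each donor's isolation sample alongside days 7 and 14, and I must confirm that the explants were excluded. I will compare MUC5AC mRNA with the fresh level using several stable reference genes, trusting a negative only if those genes and the fresh target amplify. I will also blot for material around 500 kDa and upward, since lingering small bands would mislead me. Then I will track stored and secreted mucin per total cell protein, checking that collection times match.

Only if everything holds within sister-flask variation, at useful levels relative to fresh cells, will I estimate flask numbers. I expect these conditions to fail. Evidence is scant, so even a pass needs a two-month pilot before I promise deliveries.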